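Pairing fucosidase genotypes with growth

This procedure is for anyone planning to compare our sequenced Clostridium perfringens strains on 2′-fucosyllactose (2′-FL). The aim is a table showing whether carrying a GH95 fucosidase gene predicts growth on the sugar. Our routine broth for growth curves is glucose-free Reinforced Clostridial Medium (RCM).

C. perfringens strains that barely touch 2′-FL in RCM consume it in yeast-Casitone (YC) medium, so RCM curves alone can create false mismatches between gene and phenotype.

1. Regrow negatives for 48 h in YC (YCFA minus fatty acids and usual sugars), with and without 1% 2′-FL. This step matters most because it reveals use that RCM hides.

2. Include sterile medium and a known user. They show that the sugar is stable and the test works.

3. Compare supernatants with 2′-FL, lactose and fucose standards by thin-layer chromatography, because turbidity cannot show consumption.

4. Require sugar loss plus growth or acids above the no-sugar control for a positive, since cleavage can leave both products unused. Note such cleavage. With working controls, mark all other outcomes "use not detected" and state the conditions.

5. Examine GH95-positive negatives for both a signal peptide and a fucosyllactose transporter with its binding protein, because enzyme and sugar must meet.

6. Try more media if an intact gene has either feature. If both are absent, enter the pure-culture negative in the table.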